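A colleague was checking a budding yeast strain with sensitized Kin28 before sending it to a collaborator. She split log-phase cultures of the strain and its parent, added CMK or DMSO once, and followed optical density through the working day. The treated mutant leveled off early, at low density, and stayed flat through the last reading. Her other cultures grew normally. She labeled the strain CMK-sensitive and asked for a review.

Her label is justified. The concern with this design arises when treated cells keep growing or resume growth. With some kinases, notably Bur1, inhibition in broth starts wearing off after approximately one generation, and a long curve mostly describes recovering cells. Such a strain should be retested as dilute spots on agar containing about 10 µM CMK, which can prevent growth for days. Its liquid experiments call for a phosphorylation readout near 15 minutes or further doses every 20–30 minutes.

Here the treated culture remained flat to the end, so recovery concealed nothing. Strong arrest in liquid is also the expected behavior of sensitized Kin28. Growth of the mutant in DMSO shows that the mutations alone did not stop it, and growth of the treated parent rules out general toxicity at that dose.

She should plot the four curves, state the concentration and duration, and ship the strain without further assays. Because the durability of inhibition has varied among laboratories, the recipient should confirm it under their own conditions.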